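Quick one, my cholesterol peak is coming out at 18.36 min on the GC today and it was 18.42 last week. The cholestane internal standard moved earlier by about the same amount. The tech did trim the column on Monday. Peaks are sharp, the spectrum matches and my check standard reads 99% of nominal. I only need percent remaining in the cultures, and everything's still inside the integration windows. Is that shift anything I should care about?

No, that's just what a column trim does. A slightly shorter column brings everything out a little earlier, and 0.06 min is only about 0.3%. Your internal standard moved with the cholesterol, the spectrum matches and the check standard reads 99%, so go ahead and run the samples.

Calculate percent remaining from the cholesterol to cholestane area ratios as usual, with no need to recalibrate. Note the trim and new retention times in the log, and recentre the windows when convenient so that future trims don't nudge a peak outside them.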